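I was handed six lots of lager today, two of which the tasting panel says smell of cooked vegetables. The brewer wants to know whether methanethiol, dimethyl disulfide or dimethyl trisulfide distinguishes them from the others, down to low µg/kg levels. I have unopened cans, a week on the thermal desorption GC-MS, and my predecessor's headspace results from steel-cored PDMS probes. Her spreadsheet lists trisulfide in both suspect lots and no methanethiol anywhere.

I cannot take that spreadsheet as evidence that the thiol is absent. Probes built on steel can overlook it completely and may give too much trisulfide, perhaps through oxidation, although that mechanism is unconfirmed. Ordering a carbon-coated version would not settle things. My main decision is therefore to use a thin-film SPME device for its area, alongside one glass-jacketed PDMS stir bar for its capacity.

I will bake both under nitrogen at 230 °C, for one hour initially and three between uses. Each 20 mL vial gets 3 g of beer and internal standard, with the two devices sealed in the headspace at a set depth. They stay there for 150 minutes at 40 °C. I will not stir, though the protection this gives against oxidation is only assumed.

Both then go into one tube for splitless desorption at 50 mL/min. My program will be 30 °C for 1.5 minutes, then 100 °C/min to 240 °C, held for five. The Tenax TA trap will sit at −10 °C before heating to 240 °C for five minutes, feeding a 60 m wax column without a split. That should serve without being optimal.

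Other labs have had uneven results, and the support comes mainly from spiked fruit, so I must check my film and detector with beer. I will dose a good lot with methanethiol only, around 10 µg/kg, and see whether it appears and whether either polysulfide rises. A heavy dose could mask losses, and a mixture would mask conversion. I will also explore 60 to 180 minutes and stop where signal stops improving or repeatability suffers.

My standards will be made in lager. From the slope S and the standard deviation σ of the lowest standard's response, I get 3σ/S for detection and 10σ/S for quantitation. I expect a much weaker response from the thiol, and anything below 5 µg/kg needs its own confirming spike.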